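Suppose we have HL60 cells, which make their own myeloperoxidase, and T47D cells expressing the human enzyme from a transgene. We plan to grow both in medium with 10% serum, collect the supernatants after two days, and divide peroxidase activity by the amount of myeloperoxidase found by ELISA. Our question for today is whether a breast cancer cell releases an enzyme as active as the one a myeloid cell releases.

An ELISA counts dead myeloperoxidase along with the working enzyme. That matters because hydrogen peroxide in the medium permanently inactivates the protein after secretion, serum notwithstanding. Each line loses a different share, so your ratio could be comparing two degrees of damage.

The answer is to have catalase present while the cells grow. Give it to both lines for the full 48 hours, with fresh catalase-containing medium at 24 hours, and you prevent nearly all the loss. The necessary dose isn't settled, so begin at 0.5 µM and go higher if specific activity remains far below that of purified enzyme. Add another 50 nM at harvest, but remember that this last addition repairs nothing.

Now, catalase would also eat the peroxide in your assay. So capture the myeloperoxidase on an antibody-coated plate, wash, and only then develop with TMB for 30–45 minutes. Run the ELISA in separate wells, and calibrate both readings with purified myeloperoxidase. Use the ratios from these protected cultures to compare your two cell types.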